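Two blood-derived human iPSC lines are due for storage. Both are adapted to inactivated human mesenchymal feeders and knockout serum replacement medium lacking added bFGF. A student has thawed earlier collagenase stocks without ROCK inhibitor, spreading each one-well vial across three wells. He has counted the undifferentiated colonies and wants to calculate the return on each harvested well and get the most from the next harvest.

If a harvested well yields Y colonies, plating fraction f gives a mean count C = fY. Hence Y = C/f, here 3C.

Y itself reflects both how many particles were frozen and how many establish. Protecting clumps overlooks the first factor, since hundreds of joined cells found roughly one colony. With these feeders, separated cells can win despite heavy losses.

He should freeze Accutase single cells beside matched clumps, recover both without bFGF, which inhibits regrowth here, and compare Y near day 12. Support is thin, so that comparison should decide.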